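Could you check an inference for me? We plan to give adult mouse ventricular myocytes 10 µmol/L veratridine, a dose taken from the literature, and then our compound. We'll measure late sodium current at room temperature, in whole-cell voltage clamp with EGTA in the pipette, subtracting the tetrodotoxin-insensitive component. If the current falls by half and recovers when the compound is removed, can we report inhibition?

A borrowed dose raises the question of whether its effects can snowball in the new preparation. For that, each disturbance must leave a residue that adds to the next. This is probably why intact, paced mouse myocytes can fire extra calcium transients at about 20 nmol/L veratridine, and overload at higher doses: depolarisation lengthens and sodium gathers from beat to beat.

Your amplifier, however, sets the voltage, and your pipette dialyses sodium and buffers calcium. These are the conditions in which micromolar doses are established, and you need plenty of modified channels to get a measurable current. Go ahead with 10 µmol/L. A reversible fall would let you report that the compound inhibits veratridine-induced late sodium current.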